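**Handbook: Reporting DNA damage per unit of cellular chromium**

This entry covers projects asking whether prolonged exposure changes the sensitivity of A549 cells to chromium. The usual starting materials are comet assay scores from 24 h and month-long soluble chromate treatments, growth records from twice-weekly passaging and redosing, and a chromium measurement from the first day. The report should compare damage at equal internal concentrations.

A hasty report could call cells resistant when they simply contain less chromium. Chronic burden can settle around one third of the first day's value, even with reduced growth. Assuming it doubles could understate damage per unit chromium about sixfold.

1. Measure chronic burden weekly in a two-week pilot, because that fraction is thinly supported. Standardise density, medium volume and time since dosing so that readings are comparable.
2. Divide chromium amount by cell number times mean volume, since cell size can change. Calibrate to cover roughly 60–100 times the medium concentration chronically and 260 times acutely.
3. Calculate acute test dose × chronic burden / acute burden, both background-corrected, because uptake is roughly proportional to dose.
4. Bracket that dose at the chronic harvest density and interpolate, since density may alter uptake.
5. Verify final burdens in sister cultures. Sample a day after feeding and before refeeding, including spent medium, to detect peaks and depletion.
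6. Repeat the comet comparison at the verified match, so that unequal harvest burdens cannot explain the difference.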